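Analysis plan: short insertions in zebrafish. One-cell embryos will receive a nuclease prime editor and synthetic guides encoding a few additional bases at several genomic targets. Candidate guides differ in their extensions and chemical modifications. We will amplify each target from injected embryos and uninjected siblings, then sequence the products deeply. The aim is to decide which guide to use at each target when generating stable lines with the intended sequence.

**Primary outcome.** Designs will be ranked by yield, defined as exact reads divided by all reads. Precision, defined as exact reads divided by edited reads, will be secondary. It can improve through loss of faulty products alone, without providing another usable allele.

**Designs.** Every target will include a pegRNA whose scaffold is followed by a homology template of about 13 nt, the reverse-complemented insert, and a primer-binding site of 10–13 nt. The homology template will be the reverse complement of the PAM-containing strand just downstream of the cut, and the binding site that of the sequence just upstream. Plain and abasic springRNAs will serve as comparators.

**Expectations.** We anticipate severalfold higher yield with the arm, probably because annealing specifies a junction that springRNAs leave to end joining. We expect the spacer to reduce scaffold incorporation while leaving yield about the same. Its benefit in cultured human cells will not be assumed, and scaffold-containing reads will never be forecast as recoverable exact insertions.

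**Conditions.** Guides will be end-protected and embryos kept at 32°C. Delivery will be constant within each target. We will use mRNA for 3-bp inserts, because it causes fewer indels, and try ribonucleoprotein first for longer ones.

**Scoring.** About ten embryos per design will be sequenced separately. Reads will be classed as exact, imprecise insertion, indel only or unedited. An exact call requires the complete insert and two correct junctions. Both outcomes will be calculated per embryo and summarized with confidence intervals, treating embryos as the replicates.

**Decision.** The design with the highest yield will advance, and that yield will guide how many fish are raised. Germline transmission will be established separately by sequencing offspring.

**Limits.** Our expectations rest on few loci. Groups this small could miss a modest spacer benefit, so a nonsignificant difference will not be reported as proof of none.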